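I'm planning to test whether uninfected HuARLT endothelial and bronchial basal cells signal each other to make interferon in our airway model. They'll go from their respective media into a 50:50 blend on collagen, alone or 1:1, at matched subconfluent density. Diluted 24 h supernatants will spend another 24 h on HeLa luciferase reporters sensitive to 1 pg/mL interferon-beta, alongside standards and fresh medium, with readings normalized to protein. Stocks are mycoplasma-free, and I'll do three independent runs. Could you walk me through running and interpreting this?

Let's trace the interferon from its source to the light reading. All the cultures enter the same blend on the same collagen, so any response to the medium change should also appear in the monocultures. What the mixed well adds is the other cell type.

Could that encounter kill cells and release nucleic acids that trigger the survivors? We would need appreciable extra death specifically in the mixture, and subconfluent cells are unlikely to exhaust their medium or kill each other within 24 h. Ordinary plating debris occurs in the monocultures too, and free extracellular self-DNA is a weak stimulus. A look at attachment and viability at harvest is enough here.

Once secreted, some interferon is consumed by cells or sticks to surfaces, so we measure what remains in the medium. Those losses should be broadly similar across wells and are unlikely to create a severalfold excess. Dilution could hide a very small response, since a tenfold dilution makes our detection limit about 10 pg/mL in the original well, so we can include a gentler dilution too. From there, samples and standards share the same route through receptor, luciferase and lysis.

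We therefore wash both cell types out of their old media, seed equal total numbers in equal volumes, and clear the supernatants of cells at 24 h. We prepare standards and blanks with the same proportion of blend as the samples, normalize luciferase to protein, interpolate on the rising part of the curve and multiply by the dilution. Because the coculture contains half as many of each cell type, our expectation without interaction is the average of the two monoculture concentrations. A reproducible excess supports signaling between the cells that raises interferon activity, reported as interferon-beta equivalents, while a match means no detectable induction. The plan works as it stands, with the producing cell and the need for contact left for follow-up.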